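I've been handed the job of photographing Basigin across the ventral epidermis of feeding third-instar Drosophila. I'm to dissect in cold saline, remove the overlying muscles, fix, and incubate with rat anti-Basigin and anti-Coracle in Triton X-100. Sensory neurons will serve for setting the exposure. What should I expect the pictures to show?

The probe arrives only after the tissue has been crosslinked, so I'll see whichever sites remain available. Concealed protein looks like no protein. Immunologists meet this with Siglec-1, a receptor that one antibody underreports while it is engaged with sugars on the same cell.

Fixation might be my equivalent of those sugars, though that mechanism is unproven. The outcome is known, however. Even with a suitable detergent, fixed-first fillets show neurons but no specific epidermal Basigin, so I'd get a false negative, and in Triton the neurons might not stain either. Removing muscles isn't known to help.

I'll move anti-Basigin ahead of fixation, giving live fillets 15 minutes at 1:100 in detergent-free saline. After rinsing and fixing, I'll use Tween-20 instead of Triton and add anti-Coracle. I'll tune dilution and exposure on the epidermis itself, where I should then see cell borders overlapping Coracle.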